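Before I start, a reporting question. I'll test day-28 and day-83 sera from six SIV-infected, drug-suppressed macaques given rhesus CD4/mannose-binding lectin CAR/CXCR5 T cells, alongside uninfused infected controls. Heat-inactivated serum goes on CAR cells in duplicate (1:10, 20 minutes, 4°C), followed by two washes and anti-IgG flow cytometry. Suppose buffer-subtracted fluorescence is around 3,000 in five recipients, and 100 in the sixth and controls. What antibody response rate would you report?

Subtracting buffer removes autofluorescence and secondary antibody background, but leaves anything contributed by serum. The useful comparison is therefore with your uninfused infected animals, which share the macaque IgG, SIV exposure and serum handling. Their reading of 100 shows that general stickiness, lectin binding and anti-SIV antibodies contribute little.

Those are different animals, though, so could the recipients have carried binding IgG before infusion? Alloantibodies or natural antibodies can bind cultured T cells. To explain your result, they would have to give roughly thirty times the control signal in five of six recipients while sparing every control. That is unlikely unless the groups have systematically different histories, such as earlier cell transfers, and you describe none. Banked pre-infusion sera would confirm seroconversion directly, but I wouldn't expect them to change the count.

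The other thing that doesn't cancel is exposure to the whole cell product. Recipients may respond to residual vector or culture proteins as well as the CAR. That is plausible enough to limit any claim about the epitope, but such antibodies would still be a response to the infusion. Assigning them to the CAR itself would need matched cells transduced with a vector lacking it.

I would report five of six recipients, or 83%, with serum IgG binding the CAR/CXCR5 T cells, against none of the uninfused controls, and interpret this as a treatment-associated antibody response. The exact 95% confidence interval is roughly 36% to nearly 100%. Count animals rather than samples, and describe the sixth as having no detectable binding at 1:10 on days 28 and 83.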